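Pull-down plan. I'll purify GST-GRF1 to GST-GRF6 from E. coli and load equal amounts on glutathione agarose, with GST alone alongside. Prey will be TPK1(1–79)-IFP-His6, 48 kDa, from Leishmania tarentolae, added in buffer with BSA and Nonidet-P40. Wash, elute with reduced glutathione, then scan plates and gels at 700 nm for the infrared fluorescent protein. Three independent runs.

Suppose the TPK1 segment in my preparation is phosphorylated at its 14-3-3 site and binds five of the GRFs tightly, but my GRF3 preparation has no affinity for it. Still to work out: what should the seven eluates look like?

If this experiment misled you despite a clean GST control, the first place I would look is detection, because a dark control says nothing about whether the prey can fluoresce. IFP needs biliverdin, and harsh denaturation can reduce its signal. However, Leishmania is normally grown with hemin, a plausible source of chromophore, and a scan of your input settles whether any extra biliverdin is needed. Run that input on the gel too, without boiling the samples. Poor detection would dim all five positives together, so it would not single out GRF3.

The opposite risk is prey sticking through IFP, GST or the agarose. To obscure the pattern, that binding would have to approach the recovery from a tight interaction despite BSA, detergent and washing, which is unlikely. Glutathione elution further favours GST-bound material, and sticking to GST or beads would show in your control. That control cannot reveal IFP binding to the GRFs themselves, but there is little reason to expect it, and a dark GRF3 eluate would argue against general stickiness to 14-3-3 proteins.

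You should therefore see five eluates with clear 700 nm fluorescence, not necessarily equal, each giving a fluorescent prey band near 48 kDa. The GRF3 and GST-only eluates should both be near background, with little or no prey band. A protein stain should show bait in all seven, at roughly 55 kDa for the GST-GRFs and 26 kDa for GST, confirming that GRF3 was loaded and eluted but brought no prey with it.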